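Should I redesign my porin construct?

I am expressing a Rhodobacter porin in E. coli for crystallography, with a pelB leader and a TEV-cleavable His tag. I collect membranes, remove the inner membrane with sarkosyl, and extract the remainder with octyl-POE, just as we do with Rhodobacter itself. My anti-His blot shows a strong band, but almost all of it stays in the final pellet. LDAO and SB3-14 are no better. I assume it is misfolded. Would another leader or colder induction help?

Keep the construct for now, and try extracting total membranes that have never touched sarkosyl. That wash can leave a recombinant porin insoluble in detergents that would otherwise dissolve it, even if the protocol works in the original organism. All three of your attempts shared the wash, so they cannot establish misfolding.

Split a small membrane sample and pretreat only half. Extract portions of each half with 1% SB3-14 or 5% Elugent, ultracentrifuge, and blot equivalent amounts of every supernatant and pellet, including the sarkosyl wash. Better recovery from untreated membranes in the same detergent implicates the pretreatment. Try a small digest in each detergent too, since SB3-14 can inactivate TEV.

If direct extraction wins, start here:

1. Homogenise total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent with EDTA-free protease inhibitors. Rotate overnight at 4 °C.
2. Centrifuge for one hour at 100,000 × g.
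3. Dilute the supernatant fourfold to 1.25% Elugent and recirculate it over nickel resin overnight at 4 °C.
4. Wash with buffer containing 0.25% Elugent and 30 mM imidazole, then elute by raising imidazole to 250 mM.
5. Digest with His-tagged TEV overnight at room temperature while dialysing to 10 mM imidazole. Run over nickel again and keep the flow-through.
6. Elugent is a mixture, so use gel filtration to move into a defined detergent such as 0.45% (w/v) C8E4.

The columns will clear the inner membrane proteins. Assess folding afterwards, from the oligomeric state on gel filtration and the mobility of unheated versus boiled samples.

The evidence for this effect is narrow and its mechanism is unknown. Many porins tolerate sarkosyl, so let your split sample decide.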